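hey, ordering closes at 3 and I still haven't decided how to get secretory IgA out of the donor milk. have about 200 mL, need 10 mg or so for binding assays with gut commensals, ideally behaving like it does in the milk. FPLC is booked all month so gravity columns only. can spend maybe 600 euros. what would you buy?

I'd buy 2 mL of Peptide M agarose from InvivoGen, which should fit your budget. It runs by gravity and binds both IgA1 and IgA2. CaptureSelect IgA is a good alternative if it's out of stock. Skip jacalin, which favours IgA1 and could skew your commensal binding.

Start with 50 mL of milk, which should contain at least 25 mg. Spin cold at 15,000 g for 30 minutes, take the layer under the fat, dilute threefold in PBS and filter. Allow two or three runs, eluting with 0.1 M glycine, pH 2.8, straight into a tenth volume of 1 M Tris, pH 8.5, to preserve activity. Add 100 kDa spin concentrators to the order for exchanging into azide-free PBS.

Use unpasteurised milk if you can, since pasteurisation damages some IgA.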